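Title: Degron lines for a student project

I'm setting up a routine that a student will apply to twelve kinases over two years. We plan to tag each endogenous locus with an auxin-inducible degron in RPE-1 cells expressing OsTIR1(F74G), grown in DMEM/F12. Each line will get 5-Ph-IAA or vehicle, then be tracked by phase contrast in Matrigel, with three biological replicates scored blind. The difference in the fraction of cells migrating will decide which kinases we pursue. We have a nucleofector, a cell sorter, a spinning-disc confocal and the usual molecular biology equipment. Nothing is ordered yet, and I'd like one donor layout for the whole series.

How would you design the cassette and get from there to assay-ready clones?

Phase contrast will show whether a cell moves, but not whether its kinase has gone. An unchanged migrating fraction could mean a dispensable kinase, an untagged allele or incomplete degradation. The last two can be settled by genotyping and immunoblotting. But could the difference vanish even with every allele tagged and degradation complete? It could if the tag has already weakened the kinase, because the vehicle control carries the tag too. If migration needs high activity, those cells would start out behaving like a knockdown, and removing the remaining protein would change little. The student would then discard exactly the kind of kinase you hope to find.

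That argues for fusing as little as possible. A fluorescent protein would ease sorting and show depletion, but it adds about 27 kDa to a degron of about 7 kDa. Many kinases tolerate that, yet one layout must serve twelve untested proteins, and phase-contrast tracking needs no fluorescence. Catching a damaged line afterwards still costs months of rebuilding.

I would fuse only a linker, mini-AID and HA, followed by a separately expressed drug marker to which your TIR1 line is sensitive. Nucleofect with Cas9, select, sort single cells and keep clones with every allele tagged. Confirm depletion by HA immunoblot. Since even small tags can do harm, run the untagged parent alongside in Matrigel, with and without ligand, and move the tag if the vehicle baseline is low.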